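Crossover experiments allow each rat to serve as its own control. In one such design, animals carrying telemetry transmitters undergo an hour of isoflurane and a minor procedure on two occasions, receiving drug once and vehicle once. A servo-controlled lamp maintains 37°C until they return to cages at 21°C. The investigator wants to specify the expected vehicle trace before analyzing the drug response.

Most people would start with a flat line at 37°C, reasoning that isoflurane wears off within minutes. However, heat conservation and production can remain impaired after waking, when the lamp no longer compensates. Draw the vehicle trace falling to about 34.5°C at roughly 45 minutes, then recovering over several hours. Adding a stroke would not guarantee an offsetting fever. These estimates have limited support and vary with strain and room, so verify them using five-minute telemetry readings. Inspect absolute temperatures, because subtracting one session from the other hides cooling shared by both.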